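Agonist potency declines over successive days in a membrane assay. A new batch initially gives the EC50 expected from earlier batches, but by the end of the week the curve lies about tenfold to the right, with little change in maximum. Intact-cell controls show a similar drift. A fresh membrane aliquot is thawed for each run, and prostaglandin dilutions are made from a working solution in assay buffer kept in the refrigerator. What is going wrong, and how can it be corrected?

The prostaglandin is most likely degrading in the refrigerated buffer. Losing 90% would shift both assays tenfold, while your highest doses could still reach the maximum. Adsorption to the tube may contribute.

1. Store single-use stock aliquots at 1 to 10 mM in ethanol or dry DMSO at −80 °C. Prostacyclin needs fresh, cold alkaline solution instead.
2. Dilute just before each run, keep on ice and discard leftovers.
3. Compare fresh and week-old solutions on one plate. Restored potency with the fresh one confirms the source.

If potency also falls with transfers between tubes, use low-binding plastic and try 0.1% fatty-acid-free BSA, added on the day. If fresh dilutions are weak too, replace the stock or use a more stable analogue.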